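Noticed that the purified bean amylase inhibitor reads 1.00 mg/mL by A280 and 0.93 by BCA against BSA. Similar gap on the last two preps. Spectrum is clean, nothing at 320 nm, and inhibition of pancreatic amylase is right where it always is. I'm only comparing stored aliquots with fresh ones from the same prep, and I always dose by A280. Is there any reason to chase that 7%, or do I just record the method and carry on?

Record the method and carry on. A 7% gap is ordinary agreement between these assays. BCA responds differently to different proteins, so BSA is only an approximate standard for a bean glycoprotein, and the A280 figure depends on the extinction coefficient you chose. A similar offset across three preps fits a method difference, while the clean spectrum and unchanged inhibition give no reason to suspect the material.

Because you compare stored and fresh aliquots from the same prep and always dose by A280, any fixed bias cancels. Keep the same coefficient and blank, and note: "Concentration by A280; BCA against BSA reads about 7% lower, consistently across three preps."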